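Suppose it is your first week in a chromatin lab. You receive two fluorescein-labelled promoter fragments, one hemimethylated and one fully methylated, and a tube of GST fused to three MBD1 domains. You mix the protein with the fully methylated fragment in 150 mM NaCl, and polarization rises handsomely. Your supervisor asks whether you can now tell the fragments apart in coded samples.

Before you say yes, try the other fragment. Expect it to rise just as handsomely. At physiological salt, this construct is essentially blind to methylation, probably because three domains grip the charged backbone so well that the methyl groups hardly matter.

So loosen that grip. Go to 400 mM NaCl, and bring the protein to 1.5 µM, because you have weakened binding overall. Remember those numbers together. Use 10–20 nM DNA in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Could competitor DNA do the salt's job? That remains untested.

Experience elsewhere is mixed, so check your own fragments. Titrate both to several micromolar protein, at salt levels from 150 to at least 400 mM. Keep the salt that spreads the two dissociation constants widely while letting the fully methylated fragment nearly saturate. Put the protein at the geometric mean of those constants. Finally, read known mixtures after 10–15 minutes. When they fall on a straight line, you are ready for the coded samples.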